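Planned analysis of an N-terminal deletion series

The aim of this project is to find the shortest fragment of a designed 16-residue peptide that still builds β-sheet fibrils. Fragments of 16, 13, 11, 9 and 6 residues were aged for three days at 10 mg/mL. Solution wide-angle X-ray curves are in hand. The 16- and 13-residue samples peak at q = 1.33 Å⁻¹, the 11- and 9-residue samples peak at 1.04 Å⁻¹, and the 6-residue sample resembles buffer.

The cutoff will be set by spectroscopy and imaging. From d = 2π/q, the peak moves from 4.7 to 6.0 Å, but drawing the line there could overestimate the required length. Some β-sheet lattices produce no strand reflection, and 6.0 Å could be sheet stacking tighter than the usual 8–12 Å.

Every fragment will be freed of trifluoroacetate and measured by infrared spectroscopy in D₂O at 10 mg/mL on day three, with acidity and counterion matched. We will score it positive if it has a strong, narrow amide I band near 1620 cm⁻¹ and shows fibrils by cryo-electron microscopy and small-angle scattering. The shortest positive fragment will be our answer, wherever its wide-angle peak lies.

Positive fragments with the 6.0 Å peak will be reported as differently packed β-sheets. Stacking will be offered only as a possibility, since precedents are few and we lack aligned-sample diffraction. Fragments without the infrared band will be assessed for other conformations, or called unassembled if they also lack fibrils and scatter negligibly.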